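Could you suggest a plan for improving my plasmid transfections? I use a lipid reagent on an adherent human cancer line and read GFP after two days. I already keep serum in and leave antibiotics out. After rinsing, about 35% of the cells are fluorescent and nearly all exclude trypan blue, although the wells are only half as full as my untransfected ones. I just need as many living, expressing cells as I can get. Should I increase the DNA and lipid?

Reporting these cultures as almost fully viable would be a mistake, because you measured only what survived the rinse. Your half-empty wells suggest that many cells died and detached. Lipofection can trigger caspase-dependent apoptosis despite your medium precautions, and more complexes could make that worse.

I would hold DNA and lipid constant and inhibit the death pathway directly. That can give you considerably more survivors, with a larger share expressing GFP.

Make a 50 mM solution of Q-VD-OPh, a pan-caspase inhibitor, in DMSO. Dilute it 1:500 into the complete medium on your cells to reach 100 µM. Wait 20 minutes, then add your complexes on top. **Keep the inhibitor there until your two-day readout**, including it whenever you refeed. Should you extend the experiment, wash twice at 48 hours and continue without it.

Set up three wells at that dose, three at 30 µM and three at 10 µM. Include triplicate solvent-only transfections and untransfected wells, keeping DMSO at 0.2% throughout. The top dose is a starting point, and you should settle on the lowest one that works fully.

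At harvest, save the medium and rinse, and pool them with the attached cells. Count everything, measure dye exclusion and fluorescence, and compare conditions this way:

Useful cells = total cells × fraction alive × fraction of live cells expressing GFP.

Blot parallel wells for cleaved PARP, which should decrease if apoptosis is blocked. If it falls without any gain in survival, your cells may be dying by a caspase-independent route.

The evidence is narrow and does not establish a benefit with reagents other than Lipofectamine 2000, so let your own counts decide. Leave the inhibitor out of any future work on caspase-dependent biology, and remember that lingering stress could distort signaling readouts.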